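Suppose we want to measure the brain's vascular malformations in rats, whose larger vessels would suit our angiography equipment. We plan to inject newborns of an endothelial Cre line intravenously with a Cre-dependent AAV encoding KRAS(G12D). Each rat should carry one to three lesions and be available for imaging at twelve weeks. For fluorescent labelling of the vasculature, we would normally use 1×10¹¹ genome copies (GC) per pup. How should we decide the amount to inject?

Begin with what is being counted. Labelling succeeds when a large fraction of the endothelium receives vector. A sparse disease model succeeds when lesions start at only a few sites in the entire brain. A dose chosen for the first purpose therefore tells us little about the second.

Next, an image at twelve weeks requires a living rat. More mutant KRAS vector brings both more lesions and more deaths, so overshooting spoils the count and removes the subjects.

How far down must we look? In tamoxifen-treated P5 Cdh5-CreERT2 mice, AAV-PHP.V1-KRAS(G12D) is lethal by P20 at 6×10¹⁰ GC, gives dozens of lesions at 1×10⁹, and gives about two, with adult survival, at 3×10⁷. The useful dose there is two thousand times below the ordinary one. Rats may differ, so our search must span several orders of magnitude.

It follows that we should pilot tenfold steps from 1×10¹¹ to 1×10⁷ GC, with empty-vector controls and humane endpoints, tracking survival to twelve weeks and counting across whole brains. We will refine in threefold steps and adopt the dose at which most rats survive with one to three lesions.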